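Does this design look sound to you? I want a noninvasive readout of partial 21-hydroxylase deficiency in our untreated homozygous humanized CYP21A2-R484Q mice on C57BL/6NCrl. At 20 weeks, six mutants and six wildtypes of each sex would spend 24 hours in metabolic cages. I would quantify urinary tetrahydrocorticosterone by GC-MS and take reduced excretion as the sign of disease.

Your collection is fine, but that marker can be undetectable even in wildtype males, leaving no decrease to measure. A tetrahydroprogesterone carrying three extra hydroxyls rises in these mutants whatever their sex, although its exact structure is tentative.

First run full scans on three or four mice from each group, including pregnanediol isomers and 11-oxo-pregnanediol in the comparison. Normalize to creatinine and compare within sex. Unless a conventional metabolite with an authentic standard performs equally well, make the hydroxylated compound your primary readout and keep tetrahydrocorticosterone as support in females.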